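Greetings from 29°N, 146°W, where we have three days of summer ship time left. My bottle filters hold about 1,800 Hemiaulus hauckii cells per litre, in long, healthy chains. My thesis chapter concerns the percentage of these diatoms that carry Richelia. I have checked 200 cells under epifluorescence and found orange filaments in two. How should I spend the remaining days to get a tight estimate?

Most people would first count more cells on the filters, but that could just make a wrong percentage more precise. Richelia in H. hauckii from these waters can emit the same red as the chloroplasts and vanish against a membrane. Your true prevalence could be close to complete.

Spend the time on living cells instead. Make a gentle net haul at each remaining station and put chains in seawater on a glass slide. Note how many cells you have selected, then crush them lightly under the coverslip and tease the contents apart. This step matters because intact cells reveal only some of their symbionts, even on glass. With red emission reaching the eyepiece, look for a trichome ending in a heterocyst, and accept either colour. Only a dispersed cell can count as empty, and unreadable cells get their own tally.

Prevalence is positives divided by cells scored. Base its uncertainty on variation among many chains and repeated hauls. For heterocysts per litre, multiply each station's bottle host count by prevalence and by mean heterocysts per positive host.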